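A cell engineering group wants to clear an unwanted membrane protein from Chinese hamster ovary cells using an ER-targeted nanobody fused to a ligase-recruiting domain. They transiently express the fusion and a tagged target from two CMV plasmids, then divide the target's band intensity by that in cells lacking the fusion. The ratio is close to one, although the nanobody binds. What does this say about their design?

Suppose target is made at rate s and lost with background rate constant k, giving abundance s/k. If nanobody-directed disposal saturates at a host-limited rate V, abundance becomes (s − V)/k. The ratio is therefore 1 − V/s, which approaches one under heavy synthesis, however good the nanobody.

Reduce s first. Give the target a weaker promoter, such as SFFV U3, checking its strength in these cells. Lower the dose until the ratio stops falling, then tune the fusion. Saturation is only a hypothesis here, and that titration tests it.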